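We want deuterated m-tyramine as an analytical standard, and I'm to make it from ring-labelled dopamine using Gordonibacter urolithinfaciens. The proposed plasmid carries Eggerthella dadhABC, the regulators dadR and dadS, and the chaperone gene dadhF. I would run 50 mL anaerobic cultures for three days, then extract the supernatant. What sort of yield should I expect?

This design is a shortlist of genes that sound useful, taken from a larger group that normally works together. Such lists tend to miss dependencies, since a protein can be essential long before anyone knows why.

Here the list covers one accessory gene out of five that the enzyme requires. It omits the helicase-domain gene dadhD, the hypothetical gene dadhE, and the membrane ferredoxin genes dadhG and dadhH, whose products probably deliver electrons. I should expect essentially no yield, and I'd waste the labelled substrate.

Better guessing wouldn't rescue me: the plausible-looking anchor dadhC is dispensable, and the catechin cluster's helpers won't substitute. I'll let induction by dopamine define the insert instead, and ask for the complete cluster, dadhA–I with both regulators. Then I'll run a small culture on unlabelled dopamine and confirm m-tyramine by LC–MS/MS before opening the expensive vial.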